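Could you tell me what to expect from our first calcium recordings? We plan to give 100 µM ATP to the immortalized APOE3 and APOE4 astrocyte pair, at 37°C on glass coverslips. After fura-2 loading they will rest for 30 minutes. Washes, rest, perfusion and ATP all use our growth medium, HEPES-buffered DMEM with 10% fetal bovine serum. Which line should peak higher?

Your cells go through several solution changes just before measurement, and living cells can react to new surroundings fast enough for the reaction to pass as their normal behaviour. In these lines, the change that matters is losing serum, probably its lipoproteins. Within 2-5 minutes in ordinary imaging saline, APOE3 peaks climb to APOE4 levels and the difference vanishes.

That requires serum to be missing, however, and your cells are washed, rested and stimulated in the medium they grew in. Even if loading is serum-free, five minutes back in serum reverses the effect, and you allow thirty.

Expect APOE4 peaks roughly 2.5 times those of APOE3. Record as planned with 10% serum throughout, subtract background at each wavelength, and compare the rise in F340/F380 above rest.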